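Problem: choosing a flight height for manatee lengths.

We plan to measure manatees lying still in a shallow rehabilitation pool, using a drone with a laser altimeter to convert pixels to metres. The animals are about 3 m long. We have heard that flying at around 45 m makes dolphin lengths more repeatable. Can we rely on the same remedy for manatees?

Most operators start by flying low to fill the frame, but that can cost precision. For straight, stationary dolphins, laser-scaled lengths taken with a 25 mm lens on a Micro Four Thirds camera scatter by roughly 2–3% from 16 m and about 1% from 40–50 m. Some set-ups also read a few percent short when low. The extra scatter may well come from height errors, which make up a larger fraction of a short distance.

Climbing works for those dolphins with that equipment. It can worsen precision for surfacing dolphins, however, so the benefit needs checking before you extend it to another species.

1. Calibrate the lens, and correct for tilt if the altimeter is fixed to the airframe.
2. Float a rigid, accurately measured 3 m target in the pool.
3. Photograph it on about ten separate hovers each at 16, 30 and 45 m.
4. For each height, calculate the standard deviation of the lengths and their mean error.

Measure the manatees from the height with the smallest standard deviation and an acceptable mean error.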